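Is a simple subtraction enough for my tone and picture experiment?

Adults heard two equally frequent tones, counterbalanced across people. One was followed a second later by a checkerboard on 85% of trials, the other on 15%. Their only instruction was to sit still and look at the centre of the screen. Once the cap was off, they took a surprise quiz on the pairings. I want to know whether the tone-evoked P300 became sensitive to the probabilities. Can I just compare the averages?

Best answer: A hasty verdict would dismiss your difference as response preparation, and that would misread your design.

The worry belongs to tasks in which people race to answer a predicted target. There, even someone who knows the rule prepares on only some trials, and the larger cue P300 can go with those fast responses. One then has to compare the cues at matched reaction times, and compare fast and slow trials after the same cue, before talking about knowledge.

Your participants only sat and looked. They had no response to prepare, and they didn't know a quiz was coming. Go ahead with the ordinary analysis.

1. Cut epochs around the tones, subtract a pre-tone baseline, and apply the same artefact criteria to both conditions.

2. Keep all clean trials, whether or not a checkerboard followed. Your measurement ends before it could appear.

3. Take mean parieto-occipital amplitude at about 300–600 ms, fixing the electrodes and window before you inspect the difference.

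4. For each person, compute the mean after the 85% tone minus the mean after the 15% tone, separately for early and late blocks.

5. Estimate the group difference and its change over the session, with confidence intervals across participants. Use a cluster-based permutation test if you want to explore other times and electrodes.

Since the tones were equally common and counterbalanced, a reliable group difference supports sensitivity to what they predict. It does not by itself show that people were aware of the rule, and a flat result would not prove that they learned nothing.

Labs have reached differing conclusions about cue P300s, and findings from speeded tasks may not transfer to passive ones. Check your interpretation by seeing whether the difference grows with exposure and how it relates to the quiz answers.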